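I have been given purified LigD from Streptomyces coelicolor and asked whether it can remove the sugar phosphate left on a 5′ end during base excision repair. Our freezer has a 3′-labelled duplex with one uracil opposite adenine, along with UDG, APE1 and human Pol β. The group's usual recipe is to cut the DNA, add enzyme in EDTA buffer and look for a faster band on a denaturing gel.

That recipe leaves a one-nucleotide gap. Pol β tolerates it, but Bacillus subtilis LigD detectably releases 5′-dRP only after filling it, although the lyase chemistry needs no metal. Whether my enzyme shares this requirement is unknown, so I will compare substrates. The cut duplex gets 0.6 mM MnCl₂, without excess EDTA, plus no nucleotide, 10 µM dTTP or 10 µM UTP. Alongside it, I will test a pre-filled nick with a dangling dRP, without nucleotide. Release confined to the filled conditions would mean our usual recipe gives a false negative.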